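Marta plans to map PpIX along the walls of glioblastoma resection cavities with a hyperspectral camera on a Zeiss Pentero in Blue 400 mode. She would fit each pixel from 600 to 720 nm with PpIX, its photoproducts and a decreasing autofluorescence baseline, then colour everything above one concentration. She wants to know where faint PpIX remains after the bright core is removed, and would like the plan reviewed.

Marta should let the baseline tilt either way, using b₀ + b₁(λ − 660)/60 with b₁ unrestricted. Autofluorescence falls with wavelength, but the background on this microscope can climb, and a decreasing baseline would then probably understate faint PpIX. Her single threshold should also go, because blood greatly raises the detection limit. From each pixel's fit, she should compute the 99.99% confidence half-width h of the PpIX amplitude a. She should then display opacity 1 − h/a wherever a exceeds h, and leave the other pixels clear.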